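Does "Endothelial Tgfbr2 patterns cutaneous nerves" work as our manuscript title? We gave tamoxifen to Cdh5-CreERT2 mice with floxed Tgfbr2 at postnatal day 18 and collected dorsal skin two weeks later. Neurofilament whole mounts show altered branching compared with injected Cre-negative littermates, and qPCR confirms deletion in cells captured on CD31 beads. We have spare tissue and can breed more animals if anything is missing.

For now, replace "Endothelial Tgfbr2" with "Tgfbr2 in Cdh5-expressing cells". Your driver also recombines perineurium, the VE-cadherin-positive covering of nerve bundles, where receptor loss can affect branching. Your beads discarded those cells, and the littermates cannot distinguish the two sites.

Repeat your induction with a sensitive reporter. In single confocal planes of thick sections, look for labeled, CD31-negative tubes surrounding large neurofilament-positive bundles. Then sort by reporter and test Tgfbr2 expression and loss in the Pecam1-negative population marked by Krt19, Slc2a1, Itgb4 and Perp.

If those cells lose it, your priority is deletion with Krt19-CreERT, which labels perineurium sparsely and spares skin vessels. Compare branch points per reporter-positive nerve with reporter-bearing controls at matching hair cycle stages. Inspect follicle shape and cycling, since follicles are targeted too. Reproducing the defect supports a perineurial role, but failing to may reflect sparse deletion. The evidence for such a role is slim and does not predict what Tgfbr2 will do. To recover your original title, reproduce the phenotype with an endothelial driver you have confirmed spares perineurium.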